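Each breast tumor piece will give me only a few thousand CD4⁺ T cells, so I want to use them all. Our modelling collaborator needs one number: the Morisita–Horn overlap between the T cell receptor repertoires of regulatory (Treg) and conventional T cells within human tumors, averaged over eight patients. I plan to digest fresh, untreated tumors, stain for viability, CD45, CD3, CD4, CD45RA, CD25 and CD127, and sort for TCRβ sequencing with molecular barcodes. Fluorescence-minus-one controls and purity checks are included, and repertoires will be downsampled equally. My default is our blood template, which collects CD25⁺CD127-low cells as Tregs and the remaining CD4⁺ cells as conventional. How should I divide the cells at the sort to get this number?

I need to know what could put the same clone in both tubes, because Morisita–Horn is dominated by abundant clones. Molecular barcodes limit amplification bias, and equal downsampling makes depth comparable. Digestion can trim surface epitopes, which I would probably notice in the staining. None of this establishes that the gates separate the two lineages.

CD25 and CD127 work in blood because most conventional cells there are resting. But CD25 also reports activation, and CD127 falls after antigen stimulation. In a tumor, even an untreated one, activated conventional cells can become CD25⁺CD127-low, and these are likely to include the most expanded clones. One such clone straddling the gate would appear as Treg–conventional sharing. Tregs with little CD25 would meanwhile land in the remainder. Fluorescence-minus-one controls and purity checks would look fine, since the cells really have the sorted phenotype. Averaging eight patients won't remove a bias they share.

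Could I tighten the gates? Taking only the brightest CD25 cells and leaving a gap would improve purity, but it would discard scarce cells and selectively remove activated clones, changing the overlap I want to measure. CD45RA won't rescue this, because both activated populations are largely negative. Intracellular FOXP3 would help, but activated human conventional cells can express it too, and fixation would jeopardize an RNA-based library.

I therefore need several lines of evidence for each cell's identity, linked to its receptor. A few thousand cells is a workable input for single-cell sequencing. I may lose around half during capture, but that loss should be much less selective than gating, and the index depends mainly on the larger clones.

I won't divide the cells at the sort. I'll collect all live CD45⁺CD3⁺CD4⁺ cells together for single-cell expression and TCR sequencing, then assign Tregs by a combined FOXP3, IKZF2, IL2RA and CTLA4 programme with low IL7R and CD40LG, blind to clonotype. I'll calculate TCRβ overlap per patient from equally downsampled cell counts and give our collaborator the mean.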